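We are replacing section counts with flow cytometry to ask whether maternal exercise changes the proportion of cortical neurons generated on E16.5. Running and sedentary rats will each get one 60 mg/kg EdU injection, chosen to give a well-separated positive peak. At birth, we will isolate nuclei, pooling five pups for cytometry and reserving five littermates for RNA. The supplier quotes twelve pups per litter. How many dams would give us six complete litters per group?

Your design needs ten pups from each mother, and the proposed dose puts that at risk. A single EdU exposure above roughly 25 mg/kg can reduce the number of rats born, whichever instrument reads the label. The supplier's figure describes untreated pregnancies. If you hypothetically lost a quarter, the average litter would hold nine pups, and buying extra mothers would yield many more incomplete sets.

Use 25 mg/kg in both groups. The 10 to 25 mg/kg range has little effect on litter size and gives clear neuronal labeling in sections. Confirm peak separation on your cytometer against nuclei without EdU that have undergone the same click reaction. If separation is poor, optimize staining first.

Begin with a few dams per group, because the dose at which losses start is not firmly known. Record live births, including zeros for lost litters. If counts are low and the peak is distinct, reduce toward 10 mg/kg. Once the dose is settled, divide six by the fraction of pregnancies yielding at least ten pups for a rough number per group, and order in stages until both groups are complete.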